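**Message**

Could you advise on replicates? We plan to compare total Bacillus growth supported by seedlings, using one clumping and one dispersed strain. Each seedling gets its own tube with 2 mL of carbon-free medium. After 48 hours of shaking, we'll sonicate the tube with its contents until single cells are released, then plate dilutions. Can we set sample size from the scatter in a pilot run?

**Reply**

Replication can't repair a bias, so I first checked whether your strains might be recovered unequally. That happens when part of a sample is left behind and one group contributes more to it. In root colonization assays, rinsing strips thick biofilms from clumping strains and makes them look weak.

This requires a discarded fraction, and you have none. Anything falling off the root stays in the tube and enters the total you want.

So yes, use the ordinary calculation. Run about six tubes per strain, and estimate the standard deviation of log CFU per tube. For 80% power at the 5% level, allow roughly 16 × (standard deviation ÷ difference sought)² tubes per strain, with both in log units. Treat tubes, rather than plates, as your replicates.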